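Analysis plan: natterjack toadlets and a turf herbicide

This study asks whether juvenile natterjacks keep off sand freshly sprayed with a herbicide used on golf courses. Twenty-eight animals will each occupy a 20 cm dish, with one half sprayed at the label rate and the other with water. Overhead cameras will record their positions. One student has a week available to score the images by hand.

We will record for 24 hours, using infrared overnight, and save labor by scoring only every 15 minutes. Sparse scoring barely changes mean occupancy, whereas shortening the recording can hide strong avoidance because resting preferences take time to emerge. Excluding a 2.5 cm boundary strip, we will compare each animal's percentage of positions on treated sand with 50% by Wilcoxon signed-rank test. A first-hour null will count as inconclusive, however narrow its confidence interval. The minimum adequate duration is unknown, so recording will be extended if cumulative occupancy is still drifting.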